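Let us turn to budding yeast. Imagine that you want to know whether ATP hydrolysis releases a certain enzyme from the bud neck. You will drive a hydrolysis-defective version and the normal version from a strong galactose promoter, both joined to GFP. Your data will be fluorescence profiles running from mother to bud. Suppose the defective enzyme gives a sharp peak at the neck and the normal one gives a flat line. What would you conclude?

For now, you can conclude that this particular fusion accumulates. You may feel that GFP cancels out because both proteins carry it. That assumes it affects both equally. In Tetrahymena, an overproduced kinase mutant changes its distribution when the tag changes, while the wild type does not. The evidence is qualitative and comes from one mutant, so for yeast you have to look.

Make two more strains, putting an unrelated monomeric tag, such as mCherry, on each enzyme. Hold the promoter, linker, tagged end and background fixed. Check that the red wild type is active. Then image all four together at similar protein levels, and ask whether mutant differs from normal in each color. More green transformants cannot answer that.

A peak in both colors makes retention worth studying, although overproduction may contribute. A peak in green alone is tag-dependent, and red is not automatically right. Your first thing to try would be staining untagged mutant at that level, with deletion cells as a control. Build your model only on features the colors share.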